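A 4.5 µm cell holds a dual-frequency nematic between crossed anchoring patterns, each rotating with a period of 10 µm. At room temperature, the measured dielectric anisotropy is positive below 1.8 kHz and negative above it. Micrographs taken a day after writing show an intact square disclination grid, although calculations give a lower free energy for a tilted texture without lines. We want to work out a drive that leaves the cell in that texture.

The grid has lasted a day despite its higher energy, so a barrier must protect it. Any reset has to overcome that barrier.

The field contributes an energy density of −½ε₀Δε(f)(n·E)², where n is the director, E the rms field and Δε the anisotropy. At low frequency, Δε is positive, so the bulk stands upright. However, this term rewards vertical alignment without requiring the network's structure to disappear. At switch-off it vanishes, and surviving structure can rebuild the grid.

We therefore need to disrupt the lines beforehand. The formula predicts no aligning torque at 1.8 kHz, yet in practice the director fluctuates strongly near there and lines break apart. This ingredient is empirical, and its cause is unsettled.

Because the crossover moves with temperature, bracket it by sweeping from 5 kHz to 1 kHz at 8 Vrms over tens of seconds. Remain at 1 kHz until the cell is largely vertical and without lines, then remove the field. Examine the relaxed texture without polarizers too, and repeat more slowly if periodic patches return.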